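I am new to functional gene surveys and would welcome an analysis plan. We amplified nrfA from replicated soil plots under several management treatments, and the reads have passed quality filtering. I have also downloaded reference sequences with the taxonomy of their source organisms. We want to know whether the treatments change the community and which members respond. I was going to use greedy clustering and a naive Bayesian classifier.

A quick run would probably label many responders "unclassified Bacteria" and could understate the treatment differences. Similar nrfA sequences occur in unrelated phyla, so bootstrap votes divide among organism names even when the gene's clade is clear.

Spend most of your effort on the reference taxonomy. Place each gene copy in a published clade on a protein tree, leaving uncertain ones unassigned. Retain environmental clones that fall within clades, with placeholders for missing ranks. Then attach the clade to every rank, from `CladeX_Bacteria;CladeX_Phylum;` down to `CladeX_Genus;`, so that those divided votes count together at the top.

Build your OTUs with OptiClust at 97%, since greedy clustering can merge distinct sequences, coarsening names and blurring contrasts. Classify the representatives at an initial bootstrap cutoff of 50, and report each clade with its deepest supported taxon. Run PERMANOVA on the full table across about ten rarefactions to check stability.

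Evidence on accuracy is thin, so measure errors with held-out references, adjust the cutoff, and verify the main responders on the tree.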